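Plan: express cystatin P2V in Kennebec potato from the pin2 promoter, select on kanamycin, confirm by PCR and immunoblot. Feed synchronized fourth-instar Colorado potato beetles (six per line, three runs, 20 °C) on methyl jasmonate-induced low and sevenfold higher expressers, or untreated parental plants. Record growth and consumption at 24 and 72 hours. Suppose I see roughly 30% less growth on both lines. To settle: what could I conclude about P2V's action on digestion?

Methyl jasmonate is included to switch on the pin2 promoter, but that promoter responds because it belongs to potato's own wound-defence programme. The same treatment induces endogenous protease inhibitors, including multicystatin and cathepsin D inhibitor, along with polyphenol oxidase and other defences. Several act on the very digestive system that P2V targets. Both transgenic lines receive this treatment, while the parental plants do not. Feeding may induce some defences in the controls, but later and less uniformly. A 30% growth reduction is plausibly within the reach of jasmonate treatment alone.

The similar effect across a sevenfold expression range fits that explanation, since both lines received the same inducer. P2V could already be saturating its targets in the low expresser, or larvae could be compensating with insensitive proteases, but these data cannot establish either possibility.

The transformation itself also deserves consideration. A foreign cystatin might alter leaf defences, and regeneration can change leaf quality. However, a cystatin-driven change would probably vary with expression, and separate lines are unlikely to acquire equal defects by chance. The kanamycin-resistance protein is an improbable cause. These are smaller concerns than deliberately applying a defence hormone to only one side of the comparison.

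Nothing specific about P2V's action on digestion could therefore be concluded, and the likeliest cause of the shared reduction is jasmonate-induced native defence. Parental plants, ideally with an empty-vector line, need identical methyl jasmonate treatment, alongside mock-treated plants of every line kept apart from the volatile inducer. Only an additional deficit relative to induced controls would implicate P2V. Attributing that deficit to digestion would then require evidence such as reduced growth per amount eaten and altered midgut cysteine protease activity, since eating less also slows growth.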